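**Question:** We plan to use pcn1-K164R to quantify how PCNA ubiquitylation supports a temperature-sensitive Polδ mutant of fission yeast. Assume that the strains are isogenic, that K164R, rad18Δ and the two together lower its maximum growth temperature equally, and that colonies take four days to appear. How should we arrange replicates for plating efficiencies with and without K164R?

**Best answer:** Replicates help only if the substitution reports the function you intend. Editing a protein can harm its other activities and inflate the apparent effect. K164R probably does this to bulk replication and DNA-bound Polε, where it causes defects that rad18Δ doesn't reproduce. Labs differ on that, so people using those readouts should check.

For your estimate to be inflated, though, the allele must do something beyond what losing the ligase does. Your single mutants match and the double is no worse, which is exactly the test for assigning a phenotype to ubiquitylation.

Go ahead with your pair of strains. Grow at least three independent cultures of each on separate days, and plate them side by side at temperatures spanning the growth limit. Divide each count by that culture's count at the permissive temperature, and treat cultures as the replicates.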